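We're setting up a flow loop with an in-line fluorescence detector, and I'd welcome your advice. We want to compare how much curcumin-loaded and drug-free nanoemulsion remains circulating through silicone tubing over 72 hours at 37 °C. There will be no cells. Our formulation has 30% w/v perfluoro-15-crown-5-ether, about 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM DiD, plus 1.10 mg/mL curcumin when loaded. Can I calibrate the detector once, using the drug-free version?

That calibration could report missing droplets that are still circulating. Your formulation can give less DiD signal with curcumin, even though their peaks are well apart, whereas DiR gives similar signal either way. The batch evidence is scant, so verify it on your detector.

First, make at least two loaded and two drug-free DiR batches on the same day from a single stock. Keep the rest of the recipe and the storage identical. Run them through the detector in one session, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Their signal ratio should be 1 within batch variation.

Next, hold sealed aliquots at 37 °C and 4 °C for 72 hours. Both dyes lose signal at your loop temperature, which would resemble deposition on the tubing. Using Miglyol 812 instead of olive oil removes part of that loss in curcumin emulsions with 25 µM DiR. If you change oils, redo the first comparison.

Run the loop with DiR once the signals match, keeping a warm sealed control for each formulation.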